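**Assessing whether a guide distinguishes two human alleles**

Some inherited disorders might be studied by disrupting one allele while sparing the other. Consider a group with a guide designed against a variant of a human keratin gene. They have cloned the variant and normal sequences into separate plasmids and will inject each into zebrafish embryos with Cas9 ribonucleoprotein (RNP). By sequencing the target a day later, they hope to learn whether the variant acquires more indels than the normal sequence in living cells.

A low score is informative only if the assay samples DNA that could have been edited. Plasmid in the cytoplasm seems largely to escape cutting and repair. In a total embryo extract, it can make both alleles appear untouched or conceal unwanted editing of the normal one. Nuclei must therefore be separated before lysis.

**Injection.** Introduce 10 pg of plasmid into the cytoplasm at the one-cell stage. Then deliver about 3 fmol of RNP to the yolk, twice what genomic guide ranking requires. Keeping the solutions apart prevents cleavage before injection.

**Fractionation.** Use ice-cold solutions and a centrifuge at 4°C. The buffer consists of 20 mM HEPES (pH 7.6), 125 mM NaCl, 100 mM glycine and 5 mM MgCl₂. At 24 hours, remove the chorions from 20 embryos, rinse three times with 1 mL of buffer, and disrupt them in 20 µL with a micropestle. Centrifuge at 10,000 × g for 8 minutes and reserve the cytoplasmic supernatant. Suspend the sediment in 200 µL of buffer, underlay it with 200 µL of 1 M sucrose in PBS, and centrifuge at 5,000 × g for 8 minutes. Pass the resulting pellet through a second, identical cushion.

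**Readout.** Adjust the nuclei to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. Digest at 55°C for 2–3 hours, mixing now and then, and heat to 95°C for 10 minutes. A 30 µL PCR takes 3 µL of lysate and backbone-specific primers spanning about 600 bp. Analyze the Sanger traces with TIDE, which is preferable to ICE for infrequent indels.

**Interpretation.** Compare the alleles at equal doses, lowering the dose if both saturate. The values are relative and do not establish specificity in human cells. Support for the method is thin, and allele comparison is an extension of it. Check it with a cloned zebrafish site and a reliable guide, expecting somewhat less plasmid than genomic editing in the same nuclei. Genomic editing alone suggests cytoplasmic contamination or inadequate RNP. The reserved supernatant reveals whether purification enriched edited molecules.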